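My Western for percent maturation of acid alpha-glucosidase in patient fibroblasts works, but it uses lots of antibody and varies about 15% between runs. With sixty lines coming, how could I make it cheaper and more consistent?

I'd keep the Western, since it separates the forms by size, and shrink the incubation. Trim membranes to about 50 to 150 kDa, keeping the 110 kDa precursor, 95 kDa intermediate and 76 and 70 kDa mature forms together. Incubate overnight in 2 to 3 ml in sealed pouches, and test the primary at two and four times your current dilution, including a low-expressing patient. With 26-well gels, sixty lines plus controls fit on three per replicate.

For consistency, calculate mature over total GAA within each lane, using fluorescence if available and a fixed background method. Run one dilution series to confirm that both strong and faint bands are in the linear range. Buy one antibody lot, fix the transfer conditions, and put single-use aliquots of a pooled reference on every gel.

A 15% spread is ordinary for a Western, so first run the same lysates on two days. If they agree, the variation comes from culture or extraction, and you should standardize passage range, feeding and days after confluence. Then run two independent harvests per line, randomized across gels.

If a core has a Jess or Wes, it uses little antibody and is often more reproducible, but check cartridge costs and resolution first. Either way, report total GAA too, because percent maturation means little in nearly null lines.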